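A membrane modeller naturally assumes that calcium ions at the depth of the lipid headgroups are bound to them. Yet water penetrates this zone, and ions still wrapped in water sit alongside bound ones. Only counting direct contacts tells them apart.

A geneticist may similarly take RNA from a dissected placenta to be fetal. Maternal cells cling to it, however, making genes seem to favour the mother's copy. Some bias survives correction, probably because the clinging cells express specialised genes. In both cases, proximity is mistaken for membership.

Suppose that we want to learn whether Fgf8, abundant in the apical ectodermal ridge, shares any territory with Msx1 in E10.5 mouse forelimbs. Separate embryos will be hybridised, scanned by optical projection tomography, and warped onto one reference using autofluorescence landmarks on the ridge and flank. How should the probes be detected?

The ridge adjoins the mesenchyme as free ions adjoin lipids, or maternal cells the placenta, so overlap may overstate coexpression. The direction of displacement is a particular fact of this method. When dark NBT/BCIP hides the ridge's autofluorescence, its signal maps into the mesenchyme instead of outward, probably through limited resolution and poor landmarks.

Use a peroxidase-linked antibody and fluorescent tyramide for ridge expression, without glutaraldehyde. This can reduce the overlap but, unlike counting contacts, cannot establish membership. Map a known ridge-only and mesenchyme-only pair, treat overlaps of similar depth to theirs as unresolved, and settle those in double-labelled sections.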